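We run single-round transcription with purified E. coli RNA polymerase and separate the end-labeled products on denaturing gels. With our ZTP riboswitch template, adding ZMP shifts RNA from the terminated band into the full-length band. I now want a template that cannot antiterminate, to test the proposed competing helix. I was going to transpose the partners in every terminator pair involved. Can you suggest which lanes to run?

The essential lanes contain each terminator by itself. Transposing many pairs can let polymerase through a hairpin whose pairing, GC content, and U-tract are unchanged, so your planned template might give mostly full-length RNA even if your model is right.

Prepare two template series, extending the transposed region one pair at a time from opposite ends of the shared segment. For each template and the wild type, also make a version without the aptamer and upstream antiterminator strand. Run these beside the complete templates, with and without ZMP, at identical NTP concentrations and temperature.

Subtract gel background and calculate readthrough as full-length/(full-length + terminated). Accept mutants whose isolated terminator behaves like wild type, considering replicate spread and the size of the ZMP response. Then find the smallest accepted mutant in each series that terminates efficiently in both conditions. Agreement between them supports your helix.

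Trouble can begin around four pairs from the loop end. That guide comes from cellular reporters with a single terminator, so rely on your control lanes to set the boundary.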